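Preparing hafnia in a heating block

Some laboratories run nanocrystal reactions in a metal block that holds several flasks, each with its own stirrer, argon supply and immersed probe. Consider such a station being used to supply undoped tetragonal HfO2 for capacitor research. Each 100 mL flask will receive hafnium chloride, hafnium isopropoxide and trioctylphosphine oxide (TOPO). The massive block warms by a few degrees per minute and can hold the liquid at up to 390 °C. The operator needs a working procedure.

Let the block warm up with only solvent in the flasks. Loading everything beforehand is convenient, but a gradual climb to 340 °C produces monoclinic rods. Nucleation probably starts between 200 and 340 °C, where crystals tend to lengthen along one axis. Powder dropped into fully heated TOPO bypasses that interval and forms small, rounded crystals whose surface energy is thought to stabilize the tetragonal phase.

1. For each flask, blend 0.64 g of HfCl4 with 0.95 g of hafnium isopropoxide isopropanol adduct (2 mmol each) in a glovebox. Seal the dry blend in a glass transfer vessel that fits the neck.
2. Bring 10 g of degassed TOPO to 340 °C under argon, judging by the immersed probe. Expect dots about 4 nm long. Working at 390 °C gives the same phase in slightly smaller particles.
3. Put up a shield and vent into the hood, because flammable, corrosive vapors can escape suddenly. Stir vigorously and tip in the whole charge against outflowing argon. Dose one flask at a time.
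4. Maintain the temperature. Two hours is a starting point borrowed from the ramped synthesis, so refine it by taking aliquots.
5. Cool to about 80 °C and wash with acetone.
6. Identify the phase by X-ray or wide-area electron diffraction, remembering that tetragonal and cubic hafnia look very similar at this size.
7. Measure a few hundred particles by low-dose TEM, since intense imaging can turn them monoclinic. The length-to-width ratio should be near 1.3. If it is 2 or more, review the temperature during addition.

A faster heater is no assured alternative, because no sufficient ramp rate is known. Triphenylphosphine oxide cannot replace TOPO, as it yields monoclinic prisms. Whether the phase survives capacitor fabrication is untested, so repeat the diffraction after ligand removal or annealing.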